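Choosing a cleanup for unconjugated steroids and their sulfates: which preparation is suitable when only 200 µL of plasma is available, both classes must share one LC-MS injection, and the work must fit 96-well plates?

I would use protein precipitation followed by polymeric reversed-phase SPE, such as Oasis HLB or Strata-X, in a 30 mg plate. This retains both classes and releases them in one fraction.

Equilibrate the 200 µL of plasma with labeled standards for 15 minutes. Bound steroids can be lost in the protein pellet, so digest with 4 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2 for 15 minutes at 37 °C. Using phosphoric acid instead can lower recovery. Add 400 µL of methanol, mix and centrifuge. Dilute the supernatant with water to about 15% methanol and load it in portions onto the conditioned plate. Wash with 0.5 mL each of water and 20% methanol, then elute twice with 300 µL of methanol. Dry under nitrogen at 40 °C, redissolve in 40 µL of methanol and add 60 µL of water.

Analyze the load and washes on your first attempt, since sulfates can escape as the methanol content rises. Include undigested aliquots, as the gain from digestion may vary. You will also need polarity switching, and probably a detuned DHEA sulfate transition to avoid saturation. Separate the sulfates chromatographically from their parent steroids, which they can mimic after fragmenting in the source.

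A phospholipid removal plate is quicker if you only need the more abundant steroids, but check sulfate recovery. Weak anion exchange is useful if the sulfates need stronger retention, with ammoniated methanol eluting both classes together. Avoid liquid or supported liquid extraction with MTBE or hexane, which leaves most of the sulfates behind.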